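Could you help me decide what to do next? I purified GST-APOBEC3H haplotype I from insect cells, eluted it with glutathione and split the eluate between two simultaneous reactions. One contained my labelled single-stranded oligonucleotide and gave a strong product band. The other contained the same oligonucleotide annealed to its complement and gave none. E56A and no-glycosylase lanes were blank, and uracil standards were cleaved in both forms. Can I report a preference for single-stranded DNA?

Yes, go ahead. This fusion can lose all detectable activity during elution, so when an eluate does nothing on any substrate, you should test freshly washed beads before calling the enzyme inactive. Your strong single-stranded product shows that this very eluate was working while the duplex reaction ran, so that explanation is excluded.

Stay with the solution assay. Subtract background, calculate product/(product + remaining substrate) for both forms, and repeat with the single-stranded reaction alongside every time. Report duplex deamination as undetectable under your conditions.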